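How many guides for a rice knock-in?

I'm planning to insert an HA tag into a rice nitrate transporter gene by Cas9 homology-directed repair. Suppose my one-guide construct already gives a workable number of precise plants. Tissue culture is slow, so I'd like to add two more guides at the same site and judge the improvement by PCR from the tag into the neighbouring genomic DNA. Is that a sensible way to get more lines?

Best answer: Keep your present construct for now, and change how you would judge its replacement. Your PCR sees one end of the insertion, so it also counts plants whose other end is wrong.

This matters in Arabidopsis. At ROS1, which one guide targets well, carrying three or four cassettes lowers precise yield severalfold, although the share of junction-positive plants stays high. Using different guides does not avoid it.

It isn't established that this carries over to rice, and different labs see different outcomes, so check at your transporter. Make one-cassette and three-cassette versions of your best guide. Transform them in parallel with the same donor, variety and Cas9 setup. Several hundred independent transformants each is a starting point, with more needed if precise events are under a few percent.

Pick candidates with your existing PCR, then amplify from outside both homology arms. For each construct, divide plants with the correct full-length allele by total transformants screened. Switch only if that fraction is clearly better with three.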